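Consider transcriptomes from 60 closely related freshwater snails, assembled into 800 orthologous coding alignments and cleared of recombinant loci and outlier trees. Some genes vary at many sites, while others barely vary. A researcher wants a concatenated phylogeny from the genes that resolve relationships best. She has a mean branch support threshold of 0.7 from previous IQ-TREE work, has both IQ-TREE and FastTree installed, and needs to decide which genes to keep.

Substitutions provide the evidence for each branch. Local support measures that evidence by comparing the branch's likelihood with those of neighbouring arrangements. Those likelihoods depend on the model and implementation, so support reflects the program as well as the gene.

For n internal branches, including those scoring zero, define S = (s₁ + … + sₙ)/n, dividing IQ-TREE's result by 100. Averaging reduces noise but preserves systematic shifts. FastTree's supports tend to be much higher, possibly because its fixed model fits less well. Consequently, S ≥ 0.7 can accept almost every gene under FastTree while accepting only around half under IQ-TREE.

It follows that she should keep the threshold with its original program. She runs `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1` per gene, computes S, and concatenates those passing for a thorough IQ-TREE analysis.

Using FastTree would require a new threshold. She could score about 50 representative genes both ways and choose the value that best matches IQ-TREE's decisions. That procedure is untested, and the gap may differ in snails, so she should confirm it on other genes.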